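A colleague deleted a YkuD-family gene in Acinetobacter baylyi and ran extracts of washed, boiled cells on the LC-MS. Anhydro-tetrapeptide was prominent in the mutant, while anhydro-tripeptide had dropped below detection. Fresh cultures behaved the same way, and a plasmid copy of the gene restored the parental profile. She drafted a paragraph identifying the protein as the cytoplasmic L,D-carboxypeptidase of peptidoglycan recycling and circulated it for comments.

Most people would start as she did, by calling the accumulated compound the substrate and the missing one the product. But these compounds are pieces of old wall and inherit its composition. Deleting a periplasmic L,D-transpeptidase removes tripeptide stems from the wall and can give this profile with cytoplasmic trimming intact. Replication and complementation would succeed under either explanation, and boiling mixes the compartments.

The missing tripeptide is itself a reason to examine the wall, which can keep supplying it in a carboxypeptidase mutant. She should compare mutant and parent as follows, giving priority to the first three steps.

1. Reopen the LC-MS files and quantify UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide. Without the carboxypeptidase, Mpl ligates untrimmed peptide, so the tetrapeptide precursor should become abundant as the pentapeptide falls. Transpeptidase loss should not raise it.

2. Digest sacculi with muramidase. Loss of 3-3 cross-links, tripeptide stems and glycine-exchanged stems indicates a transpeptidase, as does weaker side-wall labeling with fluorescent D-amino acids. A carboxypeptidase mutant should keep its labeling and may have more 3-3 links despite less total cross-linking. Using molar percentages, that total is dimers + 2 × trimers + 3 × tetramers.

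3. Delete the importer gene ampG in both backgrounds and analyze cells and supernatant. If the enzyme is cytoplasmic, the anhydro-tetrapeptide difference should disappear, and the tetrapeptide precursor should drop below the pentapeptide without necessarily vanishing. A persistent anhydromuropeptide difference suggests action before import.

4. Check location with signal-peptide prediction and a fluorescent fusion shown to be intact and functional.

5. Assay purified protein beside a known carboxypeptidase. Her assignment predicts conversion of disaccharide-tetrapeptide to tripeptide, with pentapeptide untouched.

These patterns have thin support from one species, so she should seek agreement among tests without imposing cutoffs. Redundant transpeptidases, periplasmic carboxypeptidases or an Mpl that rejects tetrapeptide could alter them. For now, her paragraph can say only that the gene affects the tetrapeptide-to-tripeptide balance of turnover products.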